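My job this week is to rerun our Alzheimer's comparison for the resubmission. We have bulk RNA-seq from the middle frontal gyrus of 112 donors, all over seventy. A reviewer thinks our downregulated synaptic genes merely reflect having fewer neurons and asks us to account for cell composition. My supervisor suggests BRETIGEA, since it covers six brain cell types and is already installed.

It is tempting to give the reviewer all six, but I expect to defend only five. The oligodendrocyte progenitor (OPC) markers scarcely correlate in tissue like ours, and getting a score back won't tell me that it means anything.

I'll document the choice in two ways. One is the median Pearson correlation over all pairs of each type's top 100 markers. I anticipate something like 0.1 for OPCs and about 0.4 upward for the others, though there is no firm cutoff. The other is agreement between 100 sets of estimates, each built from a random 50 of the top 500 markers (25 of 250 for OPCs). Simply comparing the top 50 with the top 100 would flatter stability, since one list contains the other.

If OPCs alone are incoherent and unstable, I'll add SVD scores for neurons, astrocytes, microglia, oligodendrocytes and endothelium to diagnosis, batch, RNA integrity, age and sex, starting from uncorrected expression. Then I can see which synaptic decreases survive, and our reply can explain the omission.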